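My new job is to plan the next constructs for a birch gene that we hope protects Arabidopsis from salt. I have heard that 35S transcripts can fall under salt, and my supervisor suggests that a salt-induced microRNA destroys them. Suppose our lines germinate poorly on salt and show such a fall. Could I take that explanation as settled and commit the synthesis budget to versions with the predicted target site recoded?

Such data come from comparing reference-normalised transcript levels in stressed and unstressed seedlings, which reveals a loss without identifying its cause. A fall across lines, beyond replicate variation, would make our negative result inconclusive and could be hiding protection. But a microRNA is only one possibility, as unrelated silencing could also be responsible. Recoding is workable, though not demonstrably the best remedy. I will measure our lines with and without the assay's salt dose, then, if all drop, test an unrelated reporter with the same promoter and terminator. I will order recoded versions only if that reporter holds steady.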